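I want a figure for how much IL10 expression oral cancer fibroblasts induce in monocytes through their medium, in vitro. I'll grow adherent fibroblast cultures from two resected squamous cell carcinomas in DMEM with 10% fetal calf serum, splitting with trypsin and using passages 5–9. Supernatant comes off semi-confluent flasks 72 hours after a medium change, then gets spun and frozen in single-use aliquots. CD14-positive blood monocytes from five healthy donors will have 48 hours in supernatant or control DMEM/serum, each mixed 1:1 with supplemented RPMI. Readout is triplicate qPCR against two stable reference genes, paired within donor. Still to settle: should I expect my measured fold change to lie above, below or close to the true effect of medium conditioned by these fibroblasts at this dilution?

Your two media differ in more than fibroblast secretions, since one has spent 72 hours losing glucose and gaining lactate. Semi-confluent fibroblasts should deplete DMEM only modestly, though, and the RPMI replenishes both arms. Those changes are also part of conditioning, so they would matter mainly if you attributed the effect to a particular secreted factor.

Serum and any endotoxin in it can shift monocyte IL10, and a raised baseline could compress a ratio. With the same serum lot at the same concentration, however, both arms share that background, and ordinary culture-grade serum is unlikely to push the response near its ceiling.

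Mycoplasma would not cancel, because it would enter only with the supernatant, and its lipoproteins can induce IL10 after spinning and freezing. It could inflate the result substantially, but requires an infected culture, and nothing you describe indicates one. A routine PCR on both cultures covers that possibility.

I would expect your fold change to lie close to the true effect for these two cultures at this dilution. Donor pairing and stable reference genes suit the comparison, so report it as IL10 mRNA at 48 hours relative to control medium, giving each culture separately.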